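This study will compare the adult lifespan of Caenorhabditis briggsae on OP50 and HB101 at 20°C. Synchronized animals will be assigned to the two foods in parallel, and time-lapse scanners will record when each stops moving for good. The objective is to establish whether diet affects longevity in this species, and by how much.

In fertile wild-type C. elegans at 25°C, logrank can overlook HB101's roughly 15% benefit because it mainly concerns early deaths. Whether that timing carries over here is unknown, so we will first overlay pilot Kaplan-Meier curves from about 75 animals per food.

If an early separation has largely vanished or reversed by 75% mortality, new trials will use the early-weighted generalized Wilcoxon test as primary. Otherwise logrank will lead. We will register that choice beforehand, publish both tests, and judge magnitude from the confidence interval for the difference in means.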